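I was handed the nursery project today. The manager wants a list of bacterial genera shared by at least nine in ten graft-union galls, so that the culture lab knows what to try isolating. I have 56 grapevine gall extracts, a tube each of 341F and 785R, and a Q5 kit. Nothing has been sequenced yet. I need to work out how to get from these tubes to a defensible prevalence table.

A rushed table would mark genera absent simply because vine chloroplast had taken most of the reads. My shared list would come out too short.

I need bacterial depth first. I will align the primers with both organelle genes and place the reverse primer's 3′ end where bacteria agree and chloroplast differs. That one mismatch can all but remove chloroplast, without blockers.

However, Q5 would probably chew it off and copy chloroplast anyway. I will therefore order a phosphorothioate bond between the last two bases now. Plain non-proofreading Taq is my alternative. Findings conflict across labs, including an unexplained gall exception, so I will sequence a few extracts with both primer versions and count each read source.

Only if chloroplast collapses can I pencil in 30–90% bacteria, the balance being mainly mitochondria. For 30,000 bacterial reads, a 1.5-fold pooling margin and a lowest fraction of 0.3, I need 150,000 pairs per gall.

I will also check database coverage, demanding five exact terminal matches, so that I never report an excluded genus as absent.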